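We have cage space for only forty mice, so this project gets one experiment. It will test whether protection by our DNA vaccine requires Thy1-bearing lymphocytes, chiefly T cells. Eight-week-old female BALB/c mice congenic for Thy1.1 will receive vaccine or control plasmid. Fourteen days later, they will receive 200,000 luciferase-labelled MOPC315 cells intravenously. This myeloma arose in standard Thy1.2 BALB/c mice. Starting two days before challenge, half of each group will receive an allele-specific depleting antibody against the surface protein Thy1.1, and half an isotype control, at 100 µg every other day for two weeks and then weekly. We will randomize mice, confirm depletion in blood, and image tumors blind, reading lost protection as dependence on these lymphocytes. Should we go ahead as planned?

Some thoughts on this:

An antibody against Thy1 could confound this experiment if it also bound the tumor, because killing myeloma cells would mask the loss of immune protection. Dosing overlaps the intravenous challenge, so exposure would be immediate. However, MOPC315 arose in Thy1.2 mice, and any Thy1 it displays will be that form. An antibody specific for Thy1.1 will therefore bind host cells and spare the tumor.

The same allelic difference might make the tumor slightly foreign to these hosts, as might luciferase. Any resulting rejection would also operate in mice given control plasmid, and the design includes those mice both with and without depletion. The vaccine's benefit can thus be measured within each antibody treatment, separating it from background resistance to the tumor.

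Thy1 also occurs on some natural killer cells and other innate lymphocytes, which would undermine a claim about T cells alone. The stated question concerns Thy1-bearing lymphocytes, so the reagent matches the conclusion. Depletion begins twelve days after vaccination, leaving initial priming intact and testing the need for these cells from around challenge onward. Repeated dosing should suppress their return, and the blood measurements will reveal failed depletion. Surviving tissue cells could complicate a finding of retained protection, but would not explain away its loss.

Forty mice give ten in each of four groups, which is too few to resolve a subtle contribution but reasonable for testing a requirement, where the expected change is large. For illustration, tumors in two of ten vaccinated mice given isotype control and eight of ten depleted vaccinated mice would give a two-sided exact probability of about 0.02. Serial imaging adds quantitative information, while randomization and blinding limit bias. Additional groups would only thin these comparisons.

None of these concerns is likely to compromise the intended reading, and there is good reason for confidence in the design. The forty mice should be used as proposed.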